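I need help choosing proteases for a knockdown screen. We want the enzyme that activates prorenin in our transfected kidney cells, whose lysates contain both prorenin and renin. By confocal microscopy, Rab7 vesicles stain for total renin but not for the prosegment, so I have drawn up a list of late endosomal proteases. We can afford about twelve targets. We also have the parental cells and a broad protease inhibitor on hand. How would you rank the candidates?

Hold the order until you know whether those vesicles contain cleaved renin. Prorenin whose prosegment is hidden by its conformation or a partner would stain identically, and you could spend all twelve targets on the wrong compartment.

First, use a reducing blot to identify cells containing prorenin without detectable renin. Try the parental line. Inhibitor treatment counts only if the cleaved band actually disappears.

Next, image those cells and your transfectants identically with both antibodies, across three or more independent cultures. Compare each stain's 3D Pearson correlation with Rab7 and its punctateness, calculated as 100 × SD / mean over nucleus-free cytoplasm in summed stacks.

If the antibodies diverge only where renin is made, blot isolated endosomes to confirm, then prioritize proteases in or upstream of that compartment. If they also diverge in the control, or you have no control, leave the vesicular form unassigned and choose candidates using fractionation and cleavage-site preference.

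Support for this kind of masking is limited and indirect, so include knockout cells to check antibody specificity as well.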